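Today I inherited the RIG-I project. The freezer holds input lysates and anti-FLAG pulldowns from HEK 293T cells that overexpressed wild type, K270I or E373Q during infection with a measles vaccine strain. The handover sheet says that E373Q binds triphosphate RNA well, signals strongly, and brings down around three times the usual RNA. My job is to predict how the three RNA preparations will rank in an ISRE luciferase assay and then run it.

I expect wild type and K270I to be clearly stimulatory and E373Q to be near background. Putting E373Q at one-third would assume that it still carries its full viral load. Without hydrolysis, it probably becomes stranded on abundant host duplexes, leaving little protein to capture viral RNA. Binding to pure triphosphate RNA says nothing about that competition. Strong signaling is no reassurance either, since E373Q responds to host RNA that my reporters ignore. K270I has a different defect, in ATP binding, and should recover active RNA despite being unable to signal.

Here is what I need to do.

1. I must define background carefully, using an irrelevant protein and an RNA-binding mutant pulled down from infected cells.
2. I will record RNA and protein recovery and compare 28S:18S ratios between pulldowns and inputs. Selective 28S enrichment would suggest trapping on ribosomes.
3. I will transfect equal masses, starting at 250 ng per well of a 24-well plate, beside a wild-type dilution series. That curve converts background-subtracted readings into relative activity per mass, A.
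4. I will calculate A × Y, where Y is mutant RNA yield per recovered protein divided by the wild-type value. A product near one fits dilution, and a much smaller one means stimulatory RNA was lost. A background reading gets only an upper bound.
5. I will quantify viral RNA in inputs and pulldowns, because competition is still an inference and E373Q might have suppressed infection by inducing interferon.
6. I will mix E373Q RNA with wild-type RNA to see whether it inhibits the assay.

If we follow up with purified proteins, I must include ATP. Without it, or with a non-hydrolyzable analogue, wild type holds ribosomes about as well as E373Q. For now, I will tell the group to expect a large gap without promising an exact fold difference.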